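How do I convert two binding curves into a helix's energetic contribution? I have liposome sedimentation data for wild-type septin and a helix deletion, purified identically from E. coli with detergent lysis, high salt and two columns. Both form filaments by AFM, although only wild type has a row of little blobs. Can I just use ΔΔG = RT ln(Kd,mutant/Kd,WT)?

Measure how much phospholipid each protein already carries before using that ratio. Extract both stocks and a buffer blank with chloroform and methanol, wash the organic phase to remove nucleotide, and assay its phosphorus against standards. With recovery from a lipid spike, calculate:

r = (moles of sample phosphorus − blank)/(fractional recovery × moles of complex).

Identify bacterial phospholipids and leftover detergent by mass spectrometry too.

Septins appear able to bring host lipid through all those purification steps. Your blobs could be that lipid, lined up on repeating sites, and their absence in the mutant cannot separate missing protein from missing cargo. Identical handling does not guarantee equal loads.

You want r low and similar for both, ideally below the number of binding sites. Otherwise, wash both immobilized proteins with CHAPS, remove it, verify r and complex integrity, and repeat the imaging and titrations.

Occupied sites might weaken apparent wild-type binding and shrink your ΔΔG. That effect is untested, so check whether stripping shifts your curves.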